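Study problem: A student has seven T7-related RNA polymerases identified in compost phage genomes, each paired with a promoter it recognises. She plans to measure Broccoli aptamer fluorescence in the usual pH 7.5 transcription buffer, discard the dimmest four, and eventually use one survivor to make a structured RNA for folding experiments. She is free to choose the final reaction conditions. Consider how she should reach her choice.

1. What could a hasty result get wrong? It could understate some candidates. Certain mined phage polymerases give roughly two to six times as much aptamer fluorescence at pH 6.5 as at 7.5.

2. Which readings should precede any discarding? She needs both 6.5 and 7.5, scoring each enzyme on the higher signal. Testing 7 misses most of the gain.

3. What settles production conditions? The gain may not carry over, so she should transcribe her own template at both values in one buffer, compare equal volumes on a denaturing gel, and pick whichever gives more full-length RNA.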